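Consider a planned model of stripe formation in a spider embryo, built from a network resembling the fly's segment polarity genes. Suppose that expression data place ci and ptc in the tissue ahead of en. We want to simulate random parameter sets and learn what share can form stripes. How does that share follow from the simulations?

Each run solves dx/dt = f(x, p), so its outcome depends on both the parameters p and the start x(0). Zeroing regulators that are already present can therefore reject capable sets. For those regulators r, solve dr/dt = 0 with EN and HH absent. The solution depends on p, so recompute it for every set. Assign it to expressing cells outside the en stripe, keeping zeros inside. In the von Dassow fly model, this finds about six times as many successes as zeros do. The gain in spiders is unproven, so check the assigned cells against the expression data and begin with this start.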